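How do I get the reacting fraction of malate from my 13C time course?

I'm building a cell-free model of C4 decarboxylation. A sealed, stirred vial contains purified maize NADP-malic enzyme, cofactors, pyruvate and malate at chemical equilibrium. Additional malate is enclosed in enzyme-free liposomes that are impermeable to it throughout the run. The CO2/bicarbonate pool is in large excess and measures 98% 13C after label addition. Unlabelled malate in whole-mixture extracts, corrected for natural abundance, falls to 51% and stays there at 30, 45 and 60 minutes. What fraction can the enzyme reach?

Take the labelled percentage at the plateau and divide it by the enrichment of your carbon source. For your vial, that is (100 − 51)/0.98, so 50% of the malate is accessible.

This reading needs more care in an intact C4 leaf. There, photosynthetic malate labels within seconds, while other metabolism probably labels further malate over minutes. The plateau counts both and gives only an upper bound on the C4 cycle pool. Evidence on the size of that excess is mixed, so if you move to leaves, check it against a regression of unlabelled malate on unlabelled aspartate over the first 20 seconds.

Your mixture has one purified enzyme acting on one stirred solution, and the remaining malate is sealed away. There is no second, slowly labelling pool to inflate the answer, so proceed as usual.

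1. For each late sample, express unlabelled malate (m0) as a percentage of all malate isotopologues, keeping your natural-abundance correction.
2. Average the 30, 45 and 60 minute values within each vial, since they show no drift.
3. Calculate accessible percentage = (100 − plateau m0)/E, where E is the fractional enrichment of the CO2/bicarbonate pool. Simple division works because the reversible reaction exchanges just one of malate's carbons with CO2.
4. Multiply total malate by that percentage and divide by 100 to obtain the accessible amount. The remainder is the enclosed malate.
5. Repeat with independently prepared vials and report the mean and its confidence interval. Successive samples from one vial are not independent replicates.

You don't need to add aspartate or arrange quenches a few seconds apart. The samples you already have answer the question.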